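A quick look at an averaged questionnaire could suggest that sidedness hardly matters when a rubber hand is brushed beside someone's visible real hand. Yet a wrong-sided hand feels less like their own. The feeling of touch on both hands stays strong, and averaging the two ratings softens the drop. Steady ingredients mute a changing one in any combined score, including those from our plate readers.

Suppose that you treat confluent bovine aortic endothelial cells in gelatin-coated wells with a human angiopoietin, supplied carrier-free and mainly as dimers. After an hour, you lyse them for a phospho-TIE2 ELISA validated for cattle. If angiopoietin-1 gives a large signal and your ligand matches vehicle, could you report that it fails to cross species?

Each well yields a combined score too. Junctional TIE2 may shift, like ownership, while receptor elsewhere holds steady, like touch. In human cells, such dilution probably explains why blots miss weak, poorly oligomerized agonists. For a bovine ELISA it is only a suspicion, but it would produce a false species restriction. A strong positive control says little about sensitivity to a weak ligand.

Unlike questionnaire items, a lysate cannot be rescored in parts, so bring us confluent coverslips before making that claim. Stain for total and phosphorylated TIE2, checking specificity in bovine cells by knockdown. We will outline several hundred junctions per condition, blind to the phospho signal, and measure the background-corrected ratio of phosphorylated to total receptor. A consistent rise over vehicle in three independent experiments would mean weak junctional agonism, even with a flat ELISA.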